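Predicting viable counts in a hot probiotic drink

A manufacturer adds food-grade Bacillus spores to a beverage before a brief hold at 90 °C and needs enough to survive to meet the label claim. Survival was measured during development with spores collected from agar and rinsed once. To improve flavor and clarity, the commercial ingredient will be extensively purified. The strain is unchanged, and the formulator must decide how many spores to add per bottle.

The dose must be based on the survival of the purified ingredient. Lightly rinsed spores, above all those raised on solid medium, tolerate wet heat better than purified spores even from a single harvest. The development figures may therefore overstate survival and leave the bottles below their claim. A specification showing unchanged core water, calcium dipicolinate and germination offers no guarantee, as resistance can be lost while all three are preserved.

Suspend the final ingredient in the beverage at its intended concentration, heat it at 90 °C, and count viable spores at times spanning the full process exposure. Do this for at least two independent lots. Read the surviving fraction, S, directly at the process time, and use the lowest value to calculate the starting count as the required count divided by S. Add allowances for lot variation and storage, and confirm the result in filled bottles.

The purity effect is documented for only a few strains, largely in dense aqueous suspensions. To learn its size in a beverage, heat rinsed and purified portions of each lot side by side.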